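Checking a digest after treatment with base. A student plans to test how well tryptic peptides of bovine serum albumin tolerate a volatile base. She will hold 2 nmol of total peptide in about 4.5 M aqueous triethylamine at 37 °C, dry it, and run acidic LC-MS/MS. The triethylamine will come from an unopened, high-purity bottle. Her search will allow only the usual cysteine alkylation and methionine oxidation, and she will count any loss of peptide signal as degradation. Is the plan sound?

Most people would dry off the base and search as usual. That misses a reaction: even new triethylamine carries trace acetaldehyde, which condenses with peptides at the N-terminal end and adds 26.016 Da. The adduct survives drying and acidic LC-MS, so the student would score intact but modified peptide as degraded.

She should search once with +26.016 Da as a variable modification on N-termini and lysines. Alongside the treated digest, she should run a portion in a non-amine base at the same pH. An adduct confined to the triethylamine sample implicates that reagent, while one in both points to another aldehyde source.

If the adduct is negligible, she can proceed. Otherwise, she should mix 12 μmol n-propylamine with 179 μmol triethylamine and water to about 40 μL, wait 20 minutes at room temperature, and then add the 2 nmol of peptide. This scavenges the aldehyde and leaves no detectable adduct on angiotensin II. It should work for albumin peptides too, but the dose may not suffice, so she should confirm that the adduct is gone before calling any loss degradation.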